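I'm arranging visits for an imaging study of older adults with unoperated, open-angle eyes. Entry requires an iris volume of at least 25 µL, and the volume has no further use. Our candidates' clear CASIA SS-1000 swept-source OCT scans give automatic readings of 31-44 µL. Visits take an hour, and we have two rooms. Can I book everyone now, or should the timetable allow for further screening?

Your decision rests on software outlining a structure with faint edges, and such outlines can consistently leave tissue out. With this instrument they often lose the iris root and pupil margin, probably because pigment obscures one and the other blends into the lens. Iris volume then reads about 3-3.5 µL low, or 7-10%.

That may well be true of your readings, but it could change a decision only for someone reading below the minimum. Your lowest candidate is already 6 µL above it, and restoring omitted tissue would widen the gap.

Since you need only a yes or no, use the automatic readings as they stand. Record every candidate as meeting the volume criterion and fill both rooms, with no time reserved for retracing or rescanning.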